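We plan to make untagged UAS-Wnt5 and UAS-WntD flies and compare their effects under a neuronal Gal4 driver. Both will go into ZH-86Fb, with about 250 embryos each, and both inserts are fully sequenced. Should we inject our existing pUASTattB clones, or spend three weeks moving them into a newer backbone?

Best answer: Cloning errors needn't worry you, given the sequencing.

You are relying on an undriven gene being harmless, which fails when residual expression meets a sufficiently potent product. Some enzymes inhibit yeast growth even from a repressed promoter, probably because a little still gets made. Similarly, untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill injected flies, probably through hsp70 leak. Those warrant an insulated backbone and, since labs' outcomes with Wg differ, a survival check.

That problem requires a ligand that is lethal at basal levels, however, and family membership doesn't establish that. Wnt5 and WntD are the two known to give lines in the standard vector. Inject the clones that you have, screen and balance normally, and cross to your driver.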